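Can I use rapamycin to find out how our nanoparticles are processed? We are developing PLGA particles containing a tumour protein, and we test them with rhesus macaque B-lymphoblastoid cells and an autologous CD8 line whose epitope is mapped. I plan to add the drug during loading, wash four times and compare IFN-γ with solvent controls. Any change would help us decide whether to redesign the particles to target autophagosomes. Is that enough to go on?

A quick comparison could have you concluding that autophagy destroys your antigen when the drug has merely weakened the whole assay. In human B-cell lines, rapamycin can depress the subsequent T-cell response after washout, including the response to ready-trimmed peptide. Healthy-looking cells with ordinary uptake and MHC-I are no guarantee against it. The evidence is slim and may not transfer to macaques, so run a pilot, but be prepared for a drop.

Since you know the epitope, load parallel cells with its minimal peptide under every drug and solvent condition. Choose peptide and particle doses giving similar signals on the rising part of their curves. Too much peptide can make a suppressed culture look fine.

Divide treated by solvent IFN-γ for each antigen, take natural logs, and subtract the peptide value from the particle value. Test that difference against zero over independent repeats. This removes shared suppression, assuming it affects both by the same factor.

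If a difference remains, check whether uptake of labelled PLGA accounts for it. Confirm with another way of altering autophagy before redesigning anything.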